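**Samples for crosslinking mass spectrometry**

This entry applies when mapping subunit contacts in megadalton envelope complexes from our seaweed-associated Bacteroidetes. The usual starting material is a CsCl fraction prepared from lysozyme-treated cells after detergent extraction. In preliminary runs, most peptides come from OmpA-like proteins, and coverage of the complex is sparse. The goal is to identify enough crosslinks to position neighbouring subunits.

Longer acquisition will mostly measure contaminants, probably tethered by wall fragments that survived whole-cell treatment. Prepare fresh material.

1. Solubilise cells with detergent first to expose the peptidoglycan.
2. Clarify, then spin at 140,000 × g for 40 minutes to concentrate large particles.
3. Resuspend in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA. Allow 15 minutes at 37 °C to cut the tethers.
4. Pellet again, since freed proteins should remain suspended. Band and buffer-exchange the complex before crosslinking.
5. Check each new species against the old order using split cells, because supporting evidence is slight.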